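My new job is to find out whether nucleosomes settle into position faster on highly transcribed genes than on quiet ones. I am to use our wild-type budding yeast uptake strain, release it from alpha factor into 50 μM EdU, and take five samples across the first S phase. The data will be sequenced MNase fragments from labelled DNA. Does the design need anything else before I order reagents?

A G1 release into EdU makes me think of cac1Δ, where labelling that is fine for wild type may activate the checkpoint and throw S phase badly off course. If I were comparing that mutant with its parent, I would first run both with and without label.

Here, though, both gene classes sit in the same wild-type cells, and sampling ends within the first S phase. Under those conditions, 50 μM EdU gives maturation timing that agrees with isotope labelling. Changing to isotopes would lose about two thirds of my enrichment, along with the very young chromatin that I most want to see.

So I will fix the five samples, digest with MNase, keep some of each digest as input, and click biotin onto the labelled DNA for capture. After sequencing, I will compare nascent and input profiles for each gene class, matching genes for replication time so that earlier copying does not look like faster settling. I am ordering the EdU and running the design as written.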